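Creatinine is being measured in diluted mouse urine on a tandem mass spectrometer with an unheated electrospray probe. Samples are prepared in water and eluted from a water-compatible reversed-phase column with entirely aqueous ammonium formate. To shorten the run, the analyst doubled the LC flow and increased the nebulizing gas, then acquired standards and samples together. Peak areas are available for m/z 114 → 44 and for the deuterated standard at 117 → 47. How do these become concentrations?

Each area equals concentration times a response factor times the fraction of ions in the monitored form. That fraction can collapse when an unheated probe sprays acetonitrile-rich eluent, since higher gas and liquid flows favor [M+ACN+H]⁺, sometimes making it the better precursor. This eluent is entirely aqueous, so that route is closed and [M+H]⁺ remains appropriate.

Dividing by the labeled standard's area cancels the shared factors, leaving a ratio y that is linear in concentration C. Fit y = aC + b to the standards, calculate C = (y − b)/a, and multiply by the dilution factor.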